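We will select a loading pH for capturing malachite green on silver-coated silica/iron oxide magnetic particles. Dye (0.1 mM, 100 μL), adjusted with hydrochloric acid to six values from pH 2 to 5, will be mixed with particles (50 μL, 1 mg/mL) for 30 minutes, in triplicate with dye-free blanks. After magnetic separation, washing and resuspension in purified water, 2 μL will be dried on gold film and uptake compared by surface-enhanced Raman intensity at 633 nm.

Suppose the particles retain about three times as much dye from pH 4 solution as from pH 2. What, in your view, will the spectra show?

The spectra should show the same malachite green bands, near 1,175, 1,395 and 1,617 cm⁻¹, with clearly stronger signals after loading at pH 4 than at pH 2. The difference should be roughly threefold where intensity is proportional to coverage, and the blanks should lack that pattern.

Acid can change the dye itself, since some of it gains a second proton around pH 2, weakening the absorption that gives resonance enhancement at 633 nm. To distort this comparison, though, that difference would have to persist until measurement. The protonation is rapidly reversible, and every sample is separated from its loading solution, washed, resuspended in purified water and dried before being read. Even a rough hundredfold dilution during washing takes pH 2 carryover to about pH 4, where the ordinary coloured cation dominates. The retained dye is therefore measured in essentially the same form throughout.

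The intensity difference can reasonably be read as a difference in retained dye, and the method will correctly favour pH 4 over pH 2 for loading.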